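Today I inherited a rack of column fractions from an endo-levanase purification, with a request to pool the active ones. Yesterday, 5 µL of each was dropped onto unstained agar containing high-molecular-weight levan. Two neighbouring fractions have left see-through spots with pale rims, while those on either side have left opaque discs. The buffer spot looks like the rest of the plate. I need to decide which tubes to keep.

If I pool only the two clearing fractions, I could throw away much of the enzyme. Incomplete cleavage can increase the turbidity of levan agar even without cells. The likely progression is from unchanged to cloudy to clear, so those opaque discs could be the shoulders of my activity peak. I will keep all of those tubes cold for now.

I still need chemical evidence, because little is known about how widely this pattern holds, and precipitated protein might also leave a mark. I will punch out the centres, rims, opaque discs, buffer spot and some untouched agar. After melting them at 100°C, I will run 0.5 µL samples on a silica thin-layer plate with levan, fructose, sucrose, 1-kestose and nystose as references. Intact polymer will stay where I load it. If a disc yields a series of oligosaccharides that the controls lack, I have good grounds to call that fraction active.

Spot transparency is not a calibrated measure of enzyme, so I will set the pool boundaries using initial reducing-sugar release and purity on a gel.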